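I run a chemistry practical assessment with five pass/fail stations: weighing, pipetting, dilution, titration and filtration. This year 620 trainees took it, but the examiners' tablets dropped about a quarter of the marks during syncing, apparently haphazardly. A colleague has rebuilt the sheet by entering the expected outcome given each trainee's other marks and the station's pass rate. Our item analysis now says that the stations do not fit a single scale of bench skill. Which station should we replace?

Keep all five for now, because rebuilding the sheet may have produced the misfit. Trainees with a 70% chance of passing still fail three times in ten, but your colleague's rule passes them all. A Rasch fit test such as Q1 compares observed and expected passes within score groups and notices this excess regularity. Estimating the model again does not remove it. False rejection can become the usual result, however haphazard the losses were.

1. Restore the gaps. This matters most. Fit the Rasch model to the surviving marks by marginal maximum likelihood, rerun Q1, and obtain scalability H from the tables for each pair of stations. Expect lower reliability than full records would give, and a false alarm rate modestly above nominal.

2. Test fit separately among trainees with all five marks. Treat this as a check on fit alone. If weaker trainees lost more marks, perhaps by overrunning, this group will look too skilled, and the sheet cannot prove otherwise.

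3. If later analysis requires a filled sheet, use skill θ and station difficulty δ to calculate p = 1/(1 + exp(δ − θ)), then assign a pass at random with probability p. Restrict this to trainees with three or more real marks, and leave the other records as they stand. Quote difficulties from step 1, as filling can alter their spacing.

4. Rehearse the whole procedure on cohorts simulated from your fit. Remove a quarter of the marks, first at random and then more often from weak trainees. Compare rejection frequency, H, reliability, latent variance and difficulty spread before and after removal. The evidence covers few designs, so let this guide any decision to replace a station.

Avoid substituting each trainee's rounded average, which can satisfy Q1 while exaggerating reliability and differences in skill. Random draws from a logistic regression on the other stations can also leave too many false rejections.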